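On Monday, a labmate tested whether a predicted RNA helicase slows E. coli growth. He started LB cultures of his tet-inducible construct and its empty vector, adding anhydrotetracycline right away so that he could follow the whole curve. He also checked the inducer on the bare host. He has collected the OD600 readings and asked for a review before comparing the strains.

He should rerun this with later induction. Immediate dosing can make even an insert-free plasmid a handicap, leaving a harmful helicase looking no worse than its control. The bare host cannot reveal this vector-dependent slowdown.

Once three independent cultures per plasmid reach OD600 0.5, he should treat half of each with 0.2 µg/mL anhydrotetracycline and half with solvent, then compare the doublings lost over two hours. Growth arrest remains detectable that late. Evidence for this density is limited, so his two empty-vector curves must agree before he judges the helicase.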